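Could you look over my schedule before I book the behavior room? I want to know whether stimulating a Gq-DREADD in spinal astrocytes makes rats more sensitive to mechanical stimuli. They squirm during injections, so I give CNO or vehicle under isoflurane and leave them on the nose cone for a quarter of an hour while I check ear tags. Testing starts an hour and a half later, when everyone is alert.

Anesthetizing every group alike and allowing time to recover normally seems safe, but here it can remove the effect you want to measure. Touch and movement in the first minutes of astrocyte activation appear to steer nociceptive synapses toward strengthening. Without that input they weaken, so your alert rats will probably test near baseline. Matched controls cannot bring the effect back.

Deal with the squirming through several days of habituation, and check ear tags beforehand. Inject intraperitoneally while the rats are awake, let them walk at once, and record activity for at least 15 minutes with identical handling. Include control-vector rats given CNO.

Measure thresholds at baseline and around 1.5, 4.5, 24 and 48 hours. At each time, subtract the controls' average change from the DREADD animals' average change. If you retain an anesthetized arm, run an awake arm beside it as the positive control.

Do not assume that a quick whiff of isoflurane is harmless, because brief anesthesia is untested. The evidence comes from males, so pilot females separately.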